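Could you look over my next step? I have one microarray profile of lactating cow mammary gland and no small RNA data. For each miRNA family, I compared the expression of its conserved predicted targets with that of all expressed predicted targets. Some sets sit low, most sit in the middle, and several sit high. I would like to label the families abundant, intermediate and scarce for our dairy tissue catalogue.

Three labels would invent a difference between your intermediate and scarce families. Within one profile, lowered targets suggest an abundant miRNA, but miRNAs with raised targets are not detectably scarcer than those with unshifted targets. High sets tend to have long, GC-poor 3′UTRs, so their position may reflect the genes themselves.

Test each family one-sidedly for lowered targets, and label the hits "candidate abundant". Give everything else one label, "no detected repression". Compare 3′UTR length and GC content across your three groups, and measure any miRNA directly before cataloguing it as scarce.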